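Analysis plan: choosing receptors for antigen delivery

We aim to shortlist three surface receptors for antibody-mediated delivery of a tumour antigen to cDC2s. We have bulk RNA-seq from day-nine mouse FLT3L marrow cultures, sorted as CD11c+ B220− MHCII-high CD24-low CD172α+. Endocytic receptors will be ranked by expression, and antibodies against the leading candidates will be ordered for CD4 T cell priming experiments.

These libraries arise by pooling RNA from everything in the gate, and about half of those cells can be CD115+ CX3CR1+ DC-lineage precursors. Precursors contribute macrophage-like transcripts and capture antigen avidly, yet prime poorly, so our ranking could favour receptors on the wrong cells.

Before ordering antibodies, we will sort fresh cultures for CD115− CX3CR1− cDC2s, divide these into CD83+ mature and CD83− immature fractions, and sequence both alongside the double-positive precursors. Candidates will be ranked by expression in the double-negative fractions.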